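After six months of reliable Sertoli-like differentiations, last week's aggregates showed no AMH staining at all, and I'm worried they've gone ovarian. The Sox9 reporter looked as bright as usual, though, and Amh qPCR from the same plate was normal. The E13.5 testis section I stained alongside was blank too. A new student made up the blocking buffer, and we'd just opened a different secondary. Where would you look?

Look at the secondary first. E13.5 testis should be strongly AMH-positive, so the stain failed, and your normal reporter and qPCR give no reason to suspect an ovarian switch.

Check that it recognises your primary's host species and isotype, and that its fluorophore matches your imaging channel. Next, ask what went into the block. Goat serum with a goat primary is a classic mistake, because it soaks up the anti-goat secondary. Donkey serum with a donkey secondary avoids this.

On spare testis sections, cross the new and a proven secondary with the student's block and a fresh batch (5% donkey serum, 0.1% Triton in PBS). If all four are blank, try a fresh primary aliquot and check antigen retrieval. Keep the blank samples in PBS at 4°C, as they can probably be restained.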